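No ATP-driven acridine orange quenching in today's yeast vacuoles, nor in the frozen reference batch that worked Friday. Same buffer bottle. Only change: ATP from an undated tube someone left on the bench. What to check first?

Check the ATP first, by repeating the reference batch with a trusted aliquot or a fresh stock. Two preparations failing together points to something shared, and that tube could be hydrolysed, unneutralised or not the concentration you assumed.

1. Make 100 mM ATP, adjust it to pH 7 with NaOH or Tris, and keep it on ice. Assay at 1 to 2 mM with magnesium at least equimolar. If quenching returns, discard the bench tube. Use a fresh reaction, since ADP from degraded stock inhibits the pump.
2. If it stays flat, check the magnesium. If Friday's stock was MgATP and the buffer has none, plain ATP will not work.
3. Next, check the dye and instrument. Acridine orange should give a strong starting signal at about 490 nm excitation and 530 nm emission, without saturating the detector.
4. If those are fine, use a clean cuvette or new plate, because traces of nigericin or bafilomycin cling to surfaces. Then remake the buffer and thaw another reference aliquot.

Once you see a quench, confirm that it reverses with 10 mM ammonium chloride, then retest today's vacuoles. Keep them on ice meanwhile, and snap-freeze some as you did the reference if this will take hours. Store the new ATP in dated, single-use aliquots at −20 °C.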